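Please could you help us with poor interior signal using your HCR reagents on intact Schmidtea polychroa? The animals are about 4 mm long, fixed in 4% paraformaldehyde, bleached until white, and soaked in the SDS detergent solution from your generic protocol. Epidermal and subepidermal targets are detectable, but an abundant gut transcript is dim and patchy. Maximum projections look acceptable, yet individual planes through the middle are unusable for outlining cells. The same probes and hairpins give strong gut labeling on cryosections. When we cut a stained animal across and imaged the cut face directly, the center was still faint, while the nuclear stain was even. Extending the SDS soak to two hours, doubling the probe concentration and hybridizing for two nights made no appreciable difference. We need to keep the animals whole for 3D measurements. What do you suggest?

The likeliest problem is that the animals aren't permeable enough, and I'd replace the SDS soak with DEEP-Clear S1 (THEED, Triton X-100 and urea). Although designed for depigmentation, it improves deep labeling and cell brightness even in bleached planarians, possibly by loosening the tissue. Your cryosections show that the reagents work, and the faint cut face rules out imaging depth as the main cause. More SDS, probe or time is unlikely to help.

Starting with animals starved for at least a week, remove mucus with 5% N-acetylcysteine in PBS for 5 to 10 minutes and fix for 20 to 30 minutes. Reduce in 50 mM DTT, 1% NP-40 and 0.5% SDS in PBS for 5 to 10 minutes at 37°C, and dehydrate into methanol. After rehydrating, bleach under bright light in 5% formamide, 1.2% hydrogen peroxide and 0.5x SSC for about two hours, which also improves permeability. Incubate in S1 for 30 minutes at 37°C, wash in 5x SSC with 0.1% Triton X-100, and prehybridize.

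These conditions come from S. mediterranea, so compare S1 with untreated and digested animals. Try 2, 5 and 10 µg/mL proteinase K for 10 minutes at room temperature, postfix for 10 minutes in 4% formaldehyde, and check that the epidermis stays intact. Digestion helps penetration but barely brightens cells, and needn't be added to S1.

For more signal, wash probes out at room temperature instead of 37°C, four times for 30 minutes. This is less stringent, so check that gut-free tissue and a no-probe control stay dark. If the center stays faint, try the nitric acid and formic acid (NAFA) planarian fixation, which avoids protease, checking first that it preserves your HCR signal.

Hairpin access could also be limiting, since you haven't extended amplification. To check, halve one animal before hybridization and another just before amplification. Gut signal near the cut in both means probes got in and hairpins are limiting, so amplify for longer in a larger volume with rocking. Signal near only the earlier cut points to probe access.

Judge each condition on middle planes or a cut face, since projections hide the problem. Once labeling is even, use 647 for the gut and mount in ProLong Glass or 80% glycerol, checking for shrinkage before taking 3D measurements. Avoid Scale S4, which can abolish HCR fluorescence. Transcript signal alone may not define cell borders, so outlining may also need a membrane counterstain.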